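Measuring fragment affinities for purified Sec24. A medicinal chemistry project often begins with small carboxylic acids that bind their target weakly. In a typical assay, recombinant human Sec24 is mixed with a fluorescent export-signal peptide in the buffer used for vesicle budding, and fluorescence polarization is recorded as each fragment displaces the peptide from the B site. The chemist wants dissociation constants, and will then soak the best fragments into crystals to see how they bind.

The buffer must be chosen with the pocket in mind. Budding buffers usually contain 110–160 mM acetate, and acetate can occupy the arginine cluster that anchors the carboxylates of both peptide and fragment. For simple competition,

apparent Kd = Kd × (1 + [acetate]/Kd,acetate).

Binding can thus appear weaker than it is, and useful fragments may be discarded. Acetate's own affinity is not established, so the equation cannot be used to correct existing measurements.

Instead, exchange the protein into 20 mM HEPES pH 7.2, 110 mM KCl and 2 mM MgCl2. Prepare the peptide and fragments without acetate, adjust their pH, and balance sodium salts with NaCl. Redetermine the peptide's Kd in this buffer before converting displacement curves into affinities. A B-site mutant shows how much signal remains when the site is disabled. To gauge the interference, repeat a titration, including its fragment-free control, in acetate at equal ionic strength.

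The same precaution applies to soaking. Transfer crystals grown in acetate into a chloride-based stabilizing solution, check that they tolerate it, and then add the fragment.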